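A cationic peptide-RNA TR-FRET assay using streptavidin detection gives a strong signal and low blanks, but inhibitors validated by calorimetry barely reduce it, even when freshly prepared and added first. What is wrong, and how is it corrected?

Most likely, streptavidin detection is creating nonspecific signal that inhibitors cannot displace, possibly by clustering the biotinylated partner. Blanks lacking peptide would miss this. Not every peptide-RNA pair is affected, so check:

1. Substitute a binding-site mutant RNA, and separately add excess unlabeled peptide. If signal persists, try FLAG-tagged peptide, europium anti-FLAG and a short Cy5-RNA. Moving biotin to the other partner is unlikely to help.
2. Omit the biotinylated partner, keeping everything else. Persistent signal implicates the detection reagents. Reduce streptavidin, or switch to anti-tag detection or direct labeling.
3. If mutant RNA still signals strongly without streptavidin, suspect electrostatic binding. Try 100 to 150 mM salt, 0.01% Tween-20 and titrated tRNA, checking that tRNA does not sequester your inhibitors.
4. If the controls are clean, suspect excess reagents or avidity. Lower both partners to Kd or below, and add detection reagents last or use monovalent streptavidin.

Choose the format where mutant RNA and unlabeled peptide each bring signal toward background, even if it is dimmer. Failing that, use fluorescence polarization without streptavidin.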